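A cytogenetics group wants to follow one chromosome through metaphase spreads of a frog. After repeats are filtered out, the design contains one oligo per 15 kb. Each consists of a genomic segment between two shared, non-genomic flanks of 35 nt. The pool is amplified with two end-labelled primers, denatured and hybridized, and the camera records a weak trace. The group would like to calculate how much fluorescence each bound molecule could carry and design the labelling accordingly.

Begin with what PCR makes. One strand has flanks A and B. Its partner has their reverse complements, A′ and B′. Each strand also inherits one dye from its primer.

Next consider the slide. A denatured chromosome offers both of its strands, so both probe strands find targets. Their flanks match nothing in the genome and stay exposed. There are thus four distinct sites for labelled secondary oligos, although the design file shows only two.

Now count dyes. If each secondary is labelled at both ends, then:

Maximum dyes per strand = 1 + 2 × (flanks occupied).

Without secondaries, this is one. Two secondaries fill half the sites, averaging three dyes per strand. Four can fill every site, giving five. Ordering just one per flank therefore gives up (5 − 3)/5, or 40%, of the theoretical signal.

The four necessarily form two complementary pairs, which can anneal in solution. When they are denatured with the probe, however, enough reach the flanks for four to outshine two. Making both strands separately by exonuclease digestion creates no extra sites and can be skipped.

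The recipe follows from this count.

1. Remove from each flank sequence the 2 nt adjoining the genomic segment, to make space for a dye.
2. Order these two 33-mers and their reverse complements, dual-labelled with the primers' fluorophore, and premix them at 10 µM.
3. Amplify the pool with labelled 20-nt flank primers and column-purify it.
4. Combine about 1 µL each of probe and premix with formamide, SSC and dextran sulfate mix, to 18–20 µL.
5. Denature the whole mixture, apply it to the denatured slide, incubate overnight at 37°C and wash normally.

The calculated counts are upper bounds, and experimental support is limited. Validate the frog preparation by imaging zero, two and four secondaries at equal exposure. Repeats lacking oligos will remain dark.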